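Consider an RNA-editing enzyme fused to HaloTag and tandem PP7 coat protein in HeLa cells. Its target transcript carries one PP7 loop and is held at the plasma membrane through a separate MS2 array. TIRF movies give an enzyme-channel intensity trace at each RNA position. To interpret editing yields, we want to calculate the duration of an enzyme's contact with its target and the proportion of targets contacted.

The usual approach infers minutes of binding from nanomolar affinity, images slowly and closes gaps. It fails because cellular visits last seconds and the loop refills, so closed gaps join different molecules.

Suppose a bound molecule leaves at constant rate 1/τ. The fraction of visits outlasting T is then exp(−T/τ). Take τ as roughly 4 s, a provisional value from one construct and cell line.

With frames Δ apart, the chance of catching a visit is (τ/Δ)[1 − exp(−Δ/τ)]. This is about a third at 12 s, but 95% at τ/10. Hence use sub-second frames, about 1 nM ligand and minimal bridging. For visits exceeding the detection limit d, estimate τ as the sum of (duration − d) divided by the number of observed endings. Tracks cut short by the movie's end contribute only time.

Bleaching adds to the loss rate. If laser power hardly matters, a weaker loop shortens visits and the RNA persists, losses represent dissociation.

Finally, only p = exp(−8 s/τ) of visits reach 8 s, but n visits give probability 1 − (1 − p)ⁿ of at least one. Score recruitment separately by that criterion, using 100 nM ligand and 2 s frames for 5 min.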